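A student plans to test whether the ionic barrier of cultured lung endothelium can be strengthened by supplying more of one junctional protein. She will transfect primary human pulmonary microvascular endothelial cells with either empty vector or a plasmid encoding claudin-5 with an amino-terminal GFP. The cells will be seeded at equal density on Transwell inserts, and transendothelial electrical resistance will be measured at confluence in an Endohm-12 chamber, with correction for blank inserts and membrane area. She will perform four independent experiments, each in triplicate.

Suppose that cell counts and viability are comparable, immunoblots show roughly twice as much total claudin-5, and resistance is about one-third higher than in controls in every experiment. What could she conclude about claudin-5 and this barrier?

I'll picture one of these cells after transfection. It recovers, attaches to the filter, spreads and meets its neighbours, while making tagged claudin-5 in its endoplasmic reticulum. Could that protein get stuck on the way out? Some may, as overexpressed membrane proteins often do. But the amino-terminal GFP sits in the cytoplasm, leaving free both the extracellular loops that form the seal and the carboxy-terminal motif that binds ZO-1. Retained protein would also tend to do nothing or weaken the barrier. To explain this result, it would have to tighten junctions indirectly in all four experiments, which is much less likely than some of it reaching the contacts. Partial retention would mainly mean that the blot overstates the increase at junctions.

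As the monolayer closes, I wonder whether the cells simply cover the filter better. A few gaps can lower resistance considerably. However, both groups have been through transfection, were seeded equally, and are confluent with comparable counts and viability, so I have no good reason to expect different coverage. The blot also indicates that extra protein persists in the cultures sampled.

Then the insert leaves the incubator for the Endohm chamber. The cells cool, the medium loses carbon dioxide, and resistance drifts. Controls make the same trip, though, and a repeated one-third difference would need a large, systematic mismatch in temperature or waiting time. A brief transfer won't remove the extra claudin, so the cells are still in the state she wants to measure.

I think she can conclude that supplying extra claudin-5, as a GFP fusion that roughly doubles the total, strengthens the ionic barrier of these cultured lung endothelial cells, raising resistance by about a third. That suggests claudin-5 abundance partly limits the resting barrier under these conditions. Effects on protein leak or on an intact lung would need their own measurements.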